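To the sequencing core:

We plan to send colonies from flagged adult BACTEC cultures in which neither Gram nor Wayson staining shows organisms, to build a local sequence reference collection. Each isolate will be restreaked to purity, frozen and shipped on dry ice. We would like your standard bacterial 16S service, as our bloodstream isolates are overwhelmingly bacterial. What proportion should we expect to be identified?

Reply: Mixed traces are the usual fear, but your restreaking takes care of those.

Look instead at how the collection is selected, by failure in two tests built on one principle. Errors in such tests coincide, so agreement can conceal a whole class of cases. In studies of protein export, for instance, several cargoes freed by one trigger could all appear delayed if the trigger itself were slow. Your two stains both rely on finding cells in a smear, and what they leave behind is much less bacterial than your routine isolates. Bacterial 16S will not identify the rest.

Plan on only about half being suitable. The others are likely to be yeasts, principally Candida albicans, although this rests on one centre's experience. Please examine the colonies and send yeasts for fungal ITS sequencing. Before we quote, go through a year's cultures and calculate, group by group, the fraction missed on Gram and the fraction missed on both. Weight each group's prevalence by that second fraction to divide the order.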